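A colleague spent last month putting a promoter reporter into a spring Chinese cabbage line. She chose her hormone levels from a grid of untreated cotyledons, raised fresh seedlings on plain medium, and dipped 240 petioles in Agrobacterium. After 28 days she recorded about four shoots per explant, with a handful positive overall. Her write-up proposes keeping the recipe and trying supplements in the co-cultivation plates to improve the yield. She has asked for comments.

The supplement belongs earlier. She should germinate the donor seed with 50 µM tenoxicam and use none afterwards. Pretreated seedlings can give over a third more shoots following infection, a benefit she would miss by dosing during co-cultivation or shoot induction. As this is not widely confirmed, she should sow a solvent control alongside.

Her hormone grid also needs revisiting, because infection suppresses regeneration and moves the NAA optimum upward. She should keep her cytokinin level and compare current and higher NAA concentrations on dipped petioles.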